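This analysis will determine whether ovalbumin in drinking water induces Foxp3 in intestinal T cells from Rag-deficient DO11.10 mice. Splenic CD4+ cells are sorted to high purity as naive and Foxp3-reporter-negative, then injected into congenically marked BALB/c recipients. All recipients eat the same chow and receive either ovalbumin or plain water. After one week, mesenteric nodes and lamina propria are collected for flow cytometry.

We will gate on donor cells and compare Foxp3+ counts and percentages between groups, interpreting an increase as induced conversion.

Preexisting Tregs matter when intact mice of this strain are fed. Their gut Foxp3+ percentages can surpass wild type without ovalbumin, despite no thymic and few splenic Tregs. That partly diet-dependent background mimics thymic Tregs by Helios, Neuropilin-1 and demethylation. It is inconsistent across laboratories and should be checked per tissue and diet in such designs.

Our donor cells start Foxp3-negative, so the standard comparison stands and no depletion is needed.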